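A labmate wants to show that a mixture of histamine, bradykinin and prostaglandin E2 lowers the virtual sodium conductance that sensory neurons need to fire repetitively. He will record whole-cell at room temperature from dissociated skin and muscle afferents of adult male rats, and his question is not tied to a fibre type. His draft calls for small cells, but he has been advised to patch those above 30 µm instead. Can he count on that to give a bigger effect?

Yes. For this preparation and mixture, the larger average shift in medium–large neurons is established. Their threshold drops by around half to two-thirds. With his original draft he would get a drop of a third at most, which could easily pass unnoticed. Small cells begin nearer to repetitive firing, although nobody has tested whether that accounts for their weaker response. The advice holds regardless.

Some recordings will still be lost. Roughly two in five of the larger cells cannot be driven to fire repetitively at any conductance they tolerate, so he should budget for them.

He should choose cells that spike transiently, set them to −65 mV and find rheobase. He then raises the conductance until a 2 s step at that current yields at least four spikes, and divides by capacitance. After adding the mediators at 10 µM each, he resets the voltage, finds the new rheobase and repeats. He subtracts the second value from the first, keeping any that reach zero.

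He should take the advice and describe his cells as putative A-fibre neurons.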